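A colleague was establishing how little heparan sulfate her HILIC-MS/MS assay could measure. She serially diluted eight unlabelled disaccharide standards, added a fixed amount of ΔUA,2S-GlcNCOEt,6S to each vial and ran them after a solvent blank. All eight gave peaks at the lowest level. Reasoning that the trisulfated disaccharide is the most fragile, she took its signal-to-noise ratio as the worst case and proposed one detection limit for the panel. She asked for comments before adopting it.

The worst case may be ΔUA,2S-GlcNAc,6S, the analyte most like the internal standard. The spike stays constant down the series, so any background it supplies eventually outweighs the analyte. A peak in the lowest vial therefore does not prove detection, and a solvent blank cannot expose the problem. This analyte could need roughly ten times more material than the rest, although evidence for that size is limited and the mechanism is unsettled. She should check her own system as follows.

1. Before any concentrated standard, run solvent blanks and replicate blanks holding only internal standard. Extract every analyte's transitions. This is the most important missing control.

2. Repeat at several spike concentrations. Background that follows the spike comes from it.

3. Compare that background with authentic analyte. Matching retention and fragment ratios suggest an impurity, which higher resolution cannot remove, so try less spike, another lot or another standard. A peak following the internal standard's retention suggests co-isolation or in-source products, so adjust the isolation window, fragments or gradient.

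4. Adopt the smallest spike giving precise areas, at one final concentration in samples and calibrants.

5. Divide each analyte's summed fragment area by the internal standard area to get R. Fit R against amount, with several levels from 0.025 to 0.25 pmol, and look for a positive intercept or plateau before correction. With s as the standard deviation of R in spiked blanks, estimate detection at 3.3s/slope and quantification at 10s/slope. Confirm each analyte's limits with replicate low standards.

6. For later single-point work, use an equimolar calibrant well above background and calculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Label these results semi-quantitative, and report anything indistinguishable from the spiked blank as not detected.

If the spiked blanks prove clean, she can turn to sulfate loss, adducts, adsorption and matrix suppression.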